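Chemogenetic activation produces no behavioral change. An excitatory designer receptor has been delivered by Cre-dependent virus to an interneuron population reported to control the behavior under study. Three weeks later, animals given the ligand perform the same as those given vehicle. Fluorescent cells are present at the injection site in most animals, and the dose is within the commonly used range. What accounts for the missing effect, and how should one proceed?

Most likely, too few of the intended cells are being activated. Fluorescence at the site does not establish identity, coverage or function. The quickest test is to give ligand or vehicle, perfuse 90 to 120 minutes later, and stain for Fos and the population's marker. The result separates four causes.

1. If labeling is sparse, misplaced or in marker-negative cells, targeting is at fault. Cre lines can label different populations in different regions, and high titers increase leak. Check Cre-negative animals, inject bilaterally, and adjust the coordinates, titer or driver.

2. If the right cells lack Fos, suspect the ligand or receptor. Confirm that the construct is hM3Dq, then try fresh CNO at 3 mg/kg 30 minutes before testing, or deschloroclozapine at 0.1 mg/kg 15 minutes before. Some interneurons express Fos poorly, so check for depolarization in slices with 5 to 10 µM CNO.

3. If the right cells respond, the assay may be insensitive. Check for a floor or ceiling, include a positive control, and use a counterbalanced crossover where the task permits.

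4. If all of that passes, sustained excitation may not reproduce the activity that matters, particularly if the original evidence came from silencing. Try inhibition or timed optogenetics.

Before starting another cohort, plot each animal's behavior against coverage scored blind. A null with verified activation and adequate power is worth reporting.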